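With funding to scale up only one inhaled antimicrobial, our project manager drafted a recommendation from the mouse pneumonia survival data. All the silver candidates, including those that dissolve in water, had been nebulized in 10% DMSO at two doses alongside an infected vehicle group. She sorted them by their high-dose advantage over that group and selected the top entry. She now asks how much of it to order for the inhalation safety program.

The order should wait, because both the compound and its dose rest on a ranking that the solvent may have distorted. In DMSO, a water-soluble silver compound can lose most or all of its high-dose benefit, and that is the very column she sorted. Subtracting the vehicle group cannot remove an effect that requires drug and solvent together.

She should have the soluble candidates retested at both doses in water, with the insoluble ones in the lowest common DMSO percentage that dissolves their top doses. Each vehicle needs a simultaneous infected sham. Soluble candidates should appear in DMSO only as bridging arms, with the high dose taking priority.

For each bridged dose, she should compute (treated minus sham survival in DMSO) minus (treated minus sham survival in water), with its confidence interval. If the intervals exclude a meaningful gap, a single ranking is defensible. Otherwise, she should rank within vehicles and choose between the leaders as complete formulations. The chosen dose then determines the order.

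She cannot simply adjust the old figures, because the evidence is too sparse to supply a correction.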